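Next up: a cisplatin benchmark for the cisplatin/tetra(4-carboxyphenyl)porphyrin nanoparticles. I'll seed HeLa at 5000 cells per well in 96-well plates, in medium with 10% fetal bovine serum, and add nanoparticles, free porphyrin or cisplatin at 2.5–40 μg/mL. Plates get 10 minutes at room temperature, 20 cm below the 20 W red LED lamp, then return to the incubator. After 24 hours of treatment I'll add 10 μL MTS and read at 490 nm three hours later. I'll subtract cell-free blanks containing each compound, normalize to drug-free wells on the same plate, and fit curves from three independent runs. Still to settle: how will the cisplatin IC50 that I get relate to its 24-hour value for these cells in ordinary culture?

The cisplatin wells differ from ordinary culture mainly by ten minutes under a red lamp outside the incubator. For that to shift the IC50, it would have to change either the drug or the cells' sensitivity to it. Cisplatin absorbs essentially no red light, and these wells contain no porphyrin, so there is no credible route to substantial photoactivation. The medium's main photosensitizer, riboflavin, absorbs in the blue and ultraviolet.

Heating, cooling and loss of carbon dioxide are also possible. Sensitizing cells to cisplatin by heat generally takes sustained temperatures around 40°C or above, which a 20 W LED at 20 cm is very unlikely to produce in a plate standing at room temperature. Brief cooling and a small pH rise occupy less than 1% of the exposure and resemble routine handling. The drug-free wells share these conditions, so normalization removes any common effect on growth or MTS reduction, leaving only a specific interaction with cisplatin, which should be negligible.

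The IC50 should therefore match the ordinary 24-hour MTS value for these cells at the same density, within normal run-to-run variation. A rough expectation is 5–15 μg/mL, or about 15–50 μM, which falls inside the planned range, although HeLa stocks vary. It will be higher than a 48- or 72-hour value because cisplatin killing develops slowly. The irradiated cisplatin curve is a valid benchmark as planned, with nanoparticle doses expressed as cisplatin equivalents for the comparison.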